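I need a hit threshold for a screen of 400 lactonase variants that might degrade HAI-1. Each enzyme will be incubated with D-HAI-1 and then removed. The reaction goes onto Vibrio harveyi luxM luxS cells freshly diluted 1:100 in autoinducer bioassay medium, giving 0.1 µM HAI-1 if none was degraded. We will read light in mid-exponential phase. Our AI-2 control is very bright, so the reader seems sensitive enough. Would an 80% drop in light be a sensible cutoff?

Establish your assay window first, because even undegraded HAI-1 will probably leave these cells nearly dark. Their own CAI-1 arrives mainly around stationary phase, and receptors lacking signal keep the shared relay phosphorylated. Expect roughly 0.1% of the light from equimolar AI-2, leaving little to lose.

Cross the two signals at zero and 0.1–25 µM. Choose an AI-2 background, probably 0.1–0.25 µM, where your HAI-1 dose roughly doubles the light. Calculate R as blank-corrected light per optical density and confirm that R(both) exceeds R(HAI-1) + R(AI-2) − R(vehicle).

Complete degradation would then only halve the light, so your cutoff would miss every hit. Score instead

fraction of boost lost = [R(both) − R(sample)] / [R(both) − R(AI-2)].

Set the threshold beyond the scatter of no-enzyme controls. Titrate HAI-1 downward too, since saturation can hide partial degradation.

Experience varies between laboratories, so check these controls early and late. An overnight reading may respond strongly to HAI-1, possibly through accumulated CAI-1, and would need its own threshold.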